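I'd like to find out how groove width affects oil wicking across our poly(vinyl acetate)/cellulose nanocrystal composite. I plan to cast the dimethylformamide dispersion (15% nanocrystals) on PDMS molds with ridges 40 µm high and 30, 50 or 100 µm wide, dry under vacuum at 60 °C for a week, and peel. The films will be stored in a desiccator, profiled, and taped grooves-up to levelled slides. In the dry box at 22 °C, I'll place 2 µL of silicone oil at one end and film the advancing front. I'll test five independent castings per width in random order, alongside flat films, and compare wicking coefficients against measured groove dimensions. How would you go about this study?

We want the front's speed to reflect groove geometry, so let's look for anything that could change with width while leaving the profiles and flat films looking normal.

The first candidate is uncured siloxane transferring from the PDMS during a warm week under vacuum. Profiling would miss it, and with water it could dominate the result. But silicone oil has a surface tension of roughly 20 mN/m and should wet even a siloxane-coated surface at a low angle. An open rectangular groove wicks when the cosine of that angle exceeds the width divided by the width plus twice the depth. Our widest groove therefore needs an angle below roughly 56°, which leaves a comfortable margin. At low angles the cosine also changes little, so modest contamination should barely affect the ranking.

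Next, could the grooves change after we measure them? Poly(vinyl acetate) softens not far above room temperature, and water or residual dimethylformamide lowers that threshold. However, we have prolonged vacuum drying, desiccated storage, a dry test at 22 °C and nanocrystal reinforcement all working against creep. Silicone oil should cause negligible swelling, and any shrinkage or peeling distortion is captured because we use measured dimensions.

Then there is the finite drop. The widest groove holds roughly 4 nL per millimetre, so ten grooves filled over 10 mm would take about a fifth of our oil. Depletion could matter on long runs across many grooves, but the footage would show the drop draining and the squared distance ceasing to rise linearly with time. Gravity is negligible at this depth on levelled slides, and the flat films show how far oil spreads unaided.

I would go ahead as planned. I am fairly confident that the remaining risks are too small, or too visible in the measurements, to give us a misleading width dependence.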